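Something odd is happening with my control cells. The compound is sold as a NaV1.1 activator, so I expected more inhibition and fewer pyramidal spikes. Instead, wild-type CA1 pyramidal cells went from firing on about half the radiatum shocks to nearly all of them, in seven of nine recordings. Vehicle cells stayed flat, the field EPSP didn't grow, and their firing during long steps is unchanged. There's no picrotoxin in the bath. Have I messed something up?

Probably not. Flat vehicle recordings make a real drug effect likely, and with the field EPSP unchanged, my best bet is a direct action on the pyramidal cells. NaV1.1 is enriched in interneurons, but CA1 pyramidal cells express it too, so an activator can raise their spike probability even with inhibition intact. At 50% firing, a few millivolts can turn failures into spikes. Long somatic steps can miss this, probably because they bypass dendritic amplification of EPSPs.

Keep spike probability at a fixed stimulus as your main readout. Then, still in the drug, turn the stimulus down to restore 50% firing and look for a more negative spike threshold than at baseline.

To check the cause, repeat the experiment in 100 µM picrotoxin with CA3 cut away, resetting the stimulus to about 50% spiking before adding the drug. If the effect persists, inject EPSP-shaped currents with synapses blocked, though somatic injection may miss a dendritic action. Try a structurally unrelated activator too, since yours could also be acting on NaV1.6 or NaV1.2.

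If the effect disappears, suspect lost feedforward inhibition, through interneuron depolarization block or synaptic depression. Without picrotoxin, record the evoked EPSC near -70 mV and IPSC near 0 mV with a cesium internal, before and during the drug at the same stimulus strength. A smaller IPSC with a stable EPSC would support this. Watch spontaneous IPSCs during wash-in too, since a surge followed by silence suggests block, whereas a sustained barrage suggests depression. Recording from a few fast-spiking interneurons would confirm which. In either case, try concentrations threefold and tenfold lower.

Less likely, sustained GABA release could load the pyramidal cells with chloride. This is more plausible if you measured spiking in cell-attached or perforated mode. If IPSC conductance holds up, measure its reversal potential with gramicidin. A lower dose or shorter exposure should help here too.

You may already have a clue in your traces. Compare thresholds, subthreshold responses and spike latencies before and during wash-in. A lower threshold with the trailing hyperpolarization preserved favors a direct action. A smaller trailing hyperpolarization points to lost inhibition, while a broader EPSP and extra late spikes can come from either.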